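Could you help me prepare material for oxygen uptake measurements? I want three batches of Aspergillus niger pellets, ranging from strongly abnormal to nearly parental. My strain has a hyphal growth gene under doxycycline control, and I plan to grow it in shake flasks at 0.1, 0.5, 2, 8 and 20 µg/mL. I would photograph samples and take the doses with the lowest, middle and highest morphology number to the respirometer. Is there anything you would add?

Choose the batches from the separate measurements. In at least one inducible A. niger mutant in shake flasks, higher doses give larger, rounder pellets while morphology number hardly moves. Falling solidity cancels the gain from lower aspect ratio, and the score ignores uniform growth. If your strain does likewise, you would be ordering batches by noise and overlooking diameter, which affects how far oxygen must diffuse.

Grow the parent at all five doses too. For each pair, compare diameter, area, aspect ratio, solidity and the share of fungal area in pellets. Try ordering the doses by closeness to the parent in diameter, aspect ratio and pelleted share.

Should solidity drop along with aspect ratio, view about 20 well-outlined pellets per strain and dose under coded names. Trim the fringe digitally with one setting that preserves the cores, then remeasure. Discount the drop if the fringe looks more parental and trimming removes the drop. Count it as a defect if the fringe looks worse or the drop remains.

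Take the farthest, an intermediate and the closest batch to the respirometer.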